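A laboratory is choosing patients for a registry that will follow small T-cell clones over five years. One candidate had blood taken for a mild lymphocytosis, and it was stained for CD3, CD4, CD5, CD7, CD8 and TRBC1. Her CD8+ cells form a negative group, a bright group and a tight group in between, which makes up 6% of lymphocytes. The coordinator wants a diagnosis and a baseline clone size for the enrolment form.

**1. Most people would enter "T-cell clone of uncertain significance, 6%". Why is that premature?**

Staining for TRBC1 alone commonly creates dim subsets, even in benign blood. The registry could spend years following an artefact.

**2. What should the form say today?**

It should say, "The TRBC1-dim subset is indeterminate for clonality." Leave the clone size blank.

**3. What would justify enrolment?**

Restriction must be demonstrated. Gate the suspect αβ cells on other markers and stain TRBC1 and TRBC2 together. If either isoform exceeds 85%, record that population's size as the baseline.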